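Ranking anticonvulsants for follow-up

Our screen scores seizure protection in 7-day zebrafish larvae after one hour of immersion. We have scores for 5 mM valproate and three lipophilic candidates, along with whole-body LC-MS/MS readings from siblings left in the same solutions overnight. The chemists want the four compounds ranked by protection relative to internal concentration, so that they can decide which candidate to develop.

Obtain one-hour concentrations before ranking anything. Overnight readings can substitute only if levels hold steady, and larvae with functioning livers and kidneys can lose drug while still immersed.

1. **Plan for low uptake and a late fall.** Expect valproate at around 1–3% of a millimolar bath, in proportions near 1 : 3 : 1 at 5 min, 1 h and 18 h. The overnight value could make it look three times as potent as it is. Pilot each candidate and dose, since unequal declines can reorder the ranking.

2. **Collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h.** The peak time is unknown. Use at least six larvae per pool and repeat on three days to capture variation.

3. **Prepare standards in larval matrix.** Cover tissue levels of 0.1–10% of the bath for valproate and beyond 100% for the candidates, which may accumulate much more. Extract concentration is tissue concentration × pooled mass / extract volume.

4. **Wash for 15 seconds in 1% bovine serum albumin.** Include larvae that were only dipped and washed, because carryover of 1% of body volume can match the valproate signal.

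5. **Divide ng/g by molecular weight to obtain µM.** This assumes a density of 1 g/mL. Fit a plateau only where one is visible, since that model cannot represent a fall.

6. **Investigate any decline.** Measure the final bath concentration and pH, score health, and search for metabolites. Metabolism is an unproven explanation, and overnight valproate can reduce movement, so toxicity may contribute.

7. **Rank using effects and concentrations from matching times.** Protection can persist as levels drop. Label the ranking as whole-body, because it does not establish brain exposure.

The evidence for this pattern is limited and varies among labs, so verify it in our fish before advising the chemists.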